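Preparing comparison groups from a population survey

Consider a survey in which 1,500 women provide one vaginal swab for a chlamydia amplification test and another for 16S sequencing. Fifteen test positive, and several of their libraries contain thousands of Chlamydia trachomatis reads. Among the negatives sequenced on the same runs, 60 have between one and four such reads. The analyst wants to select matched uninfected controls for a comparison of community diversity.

A diagnostic test can detect only what the swab delivers, so some infections are missed, and their share of the negative results rises with prevalence. Where about two-thirds of women are infected, roughly one negative in ten may be false. Chlamydial reads in negatives then call for qPCR on separate specimens and reclassification of confirmed cases. In this survey, however, only 1% test positive, and the ordinary practice of grouping by diagnostic result is appropriate.

1. Check the scale of possible misses. The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. With p = 0.01, Se = 0.95 and Sp near 1, this is about 0.05%, or less than one woman. Lowering sensitivity to 90% still gives fewer than two. Missed infection cannot account for 60 libraries, and carryover from the heavily positive samples is the leading explanation.

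2. Perform routine contamination checks. Inspect extraction and PCR blanks, and map the trace counts against plate positions and shared indexes. This helps locate the transfer and shows whether other taxa are affected.

3. Apply the laboratory's usual background filter consistently to all libraries, and record the threshold used.

4. Keep the diagnostic labels. The 60 women remain eligible as controls, and their trace reads do not warrant a retesting campaign. All fifteen positives remain cases, including any without chlamydial reads, because sequencing misses many true infections.

5. Select controls using the planned matching variables, such as age and sequencing run. Compare diversity at comparable sequencing depth, using an analysis that respects the matching.

Report the filtering rule and give confidence intervals for the differences. Having only fifteen cases limits this comparison far more than the possibility of an infected control does.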